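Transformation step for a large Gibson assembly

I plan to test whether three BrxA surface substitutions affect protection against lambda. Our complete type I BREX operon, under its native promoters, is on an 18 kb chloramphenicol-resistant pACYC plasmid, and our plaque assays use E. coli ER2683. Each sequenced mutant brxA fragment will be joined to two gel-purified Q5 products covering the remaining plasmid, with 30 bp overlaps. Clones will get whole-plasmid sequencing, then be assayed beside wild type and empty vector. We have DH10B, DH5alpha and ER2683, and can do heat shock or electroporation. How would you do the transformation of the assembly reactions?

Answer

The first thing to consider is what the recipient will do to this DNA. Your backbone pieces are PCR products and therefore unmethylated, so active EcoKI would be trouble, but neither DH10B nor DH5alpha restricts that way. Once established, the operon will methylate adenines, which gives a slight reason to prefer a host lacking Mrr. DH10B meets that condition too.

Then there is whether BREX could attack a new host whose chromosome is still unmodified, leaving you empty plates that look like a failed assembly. Harm to the host could also be less obvious than that. Any molecule with a disabling error would escape the cost, so you might get healthy colonies that all carry dead operons. Your sequencing would catch them, but leave you nothing to assay. The first requirement is therefore a strain that maintains the working system, and neither high competence nor a recA mutation guarantees that. ER2683 has the best claim, because it is where you measure wild-type protection.

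That is as far as the logic goes, and it does not predict which other strains fail. Experimental results suggest that DH10B is a real risk: full BREX assemblies recovered there tend to carry inactivating changes somewhere in the operon, while going straight into ER2683 yields correct constructs. The evidence is qualitative, and the mechanism has not been tested.

I would transform ER2683 directly, with no intermediate cloning strain. At 18 kb, use electroporation with 1 to 2 µl of desalted reaction, recover in SOC and plate on 25 µg/mL chloramphenicol. Whole-plasmid sequences from several clones per mutant will show whether the operon has stayed intact.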